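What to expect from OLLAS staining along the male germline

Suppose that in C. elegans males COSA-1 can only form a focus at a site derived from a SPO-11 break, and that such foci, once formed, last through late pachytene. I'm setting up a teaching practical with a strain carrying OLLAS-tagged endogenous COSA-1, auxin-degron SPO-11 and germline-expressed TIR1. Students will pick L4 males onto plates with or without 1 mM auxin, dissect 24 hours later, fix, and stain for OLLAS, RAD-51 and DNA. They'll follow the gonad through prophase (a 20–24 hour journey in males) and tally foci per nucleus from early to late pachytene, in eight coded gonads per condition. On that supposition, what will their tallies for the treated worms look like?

The tally in each nucleus depends on whether it received breaks before SPO-11 disappeared. Since foci persist, a nucleus cut before treatment could still display them much later, so the age of the oldest scored nuclei matters.

Suppose the students found plenty of late pachytene foci and concluded that COSA-1 needs no breaks, although the untreated worms stained well and RAD-51 had vanished from the treated ones. The unseen step would be break formation in the first hours on auxin. RAD-51 is transient, so its absence at dissection cannot exclude breaks made and processed the previous day. For this to dominate, however, the scored nuclei must have been in the break-forming stage before depletion took hold. The whole of male prophase takes 20–24 hours, and late pachytene comes before its end. Nuclei now in pachytene were therefore generally premeiotic when treatment began, and those already cut have moved on towards the divisions or become spermatids. Degradation on 1 mM auxin typically takes roughly an hour or a few hours, so any carryover should be confined to the most proximal rows.

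Incomplete depletion is the other concern, because even a few breaks can be efficiently converted into crossover sites. Restoring a normal tally would nevertheless require a break on nearly every autosome pair in most nuclei. That is unlikely with germline TIR1 and continuous exposure at this dose, and a leak of that size should leave some RAD-51 in earlier nuclei. A small leak would give only scattered foci.

The treated tallies should therefore be at or near zero from early through late pachytene, with little or no RAD-51 and perhaps an occasional focus-bearing nucleus at the proximal end. Untreated males should rise to about five COSA-1 foci per nucleus, one for each autosome pair, since the single X has no partner. The 24-hour treatment should show this contrast clearly.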